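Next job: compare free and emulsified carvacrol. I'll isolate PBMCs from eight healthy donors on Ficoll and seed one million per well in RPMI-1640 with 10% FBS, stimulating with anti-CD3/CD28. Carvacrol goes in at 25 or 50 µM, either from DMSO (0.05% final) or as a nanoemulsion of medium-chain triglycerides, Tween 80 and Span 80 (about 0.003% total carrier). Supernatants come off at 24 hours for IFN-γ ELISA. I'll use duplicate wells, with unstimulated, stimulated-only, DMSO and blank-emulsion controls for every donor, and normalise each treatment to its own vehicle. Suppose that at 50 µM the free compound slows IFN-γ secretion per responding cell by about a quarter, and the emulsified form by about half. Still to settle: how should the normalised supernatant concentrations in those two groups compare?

The supernatant accumulates IFN-γ over the 24 hours, so its concentration depends on the number of responding cells and how fast each secretes. Seeding and stimulation are matched within each donor, and normalising to DMSO or blank emulsion accounts for each vehicle's own effect.

Could cell death lower the readings further? That would need an appreciable loss of responders within a day. However, 50 µM carvacrol is only about 7.5 µg/mL, and its membrane toxicity generally takes several hundred micromolar or more. Serum will bind some of the dose, and even better delivery from the emulsion is unlikely to close that gap. The DMSO at 0.05% and carrier at roughly 30 µg/mL are also mild exposures. Responder numbers should therefore be similar, leaving concentration to follow secretion rate.

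Donors will differ widely in absolute output, so I'll calculate ratios within each donor before averaging. At 50 µM, free carvacrol should give about 75% of its vehicle control and emulsified carvacrol about 50%, putting the emulsified group at roughly two-thirds of the free group.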